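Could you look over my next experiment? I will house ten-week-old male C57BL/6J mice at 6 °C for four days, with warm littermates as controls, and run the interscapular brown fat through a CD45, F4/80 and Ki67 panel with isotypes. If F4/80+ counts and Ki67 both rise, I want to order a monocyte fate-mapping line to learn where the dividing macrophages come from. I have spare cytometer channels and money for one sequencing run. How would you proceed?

Spend the money on identifying the dividing cells first. Under your conditions, lipid-handling and interferon-responsive macrophages appear, but immune proliferation transcripts lie mostly in monocyte-derived and type 1 dendritic cells. The monocyte-derived subset expresses Adgre1, which encodes F4/80. It is the likely source of most of a Ki67 rise in your gate, although sufficient surface F4/80 on these cells isn't established. Isotypes cannot expose real staining of an unintended cell, and fate mapping alone cannot settle identity, since monocytes produce both types.

Run single-cell RNA sequencing on CD45+ cells from both groups. Annotate monocyte-derived dendritic cells by Cd209a, type 1 dendritic cells by high Irf8 and Naaa, resident macrophages by Folr2 and Mrc1, and lipid-handling macrophages by Trem2 and Gpnmb. Overlay Adgre1, Birc5 and Mki67, and assign cycling to the clusters carrying the last two.

In your spare channels, try CD64+ MerTK+ CD209a− as a macrophage definition, adjusting as needed. Much lower Ki67 there than in the same sample's whole F4/80+ gate means other cells inflate the total. Order the tracing line once you know which cells you are tracing.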